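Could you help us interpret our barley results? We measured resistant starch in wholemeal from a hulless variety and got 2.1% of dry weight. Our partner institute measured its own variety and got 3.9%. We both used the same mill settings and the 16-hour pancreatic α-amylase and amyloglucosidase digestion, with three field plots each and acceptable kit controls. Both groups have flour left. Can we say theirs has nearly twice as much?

Each number is the starch that one particular enzyme preparation left undigested overnight, so it reflects the enzyme as well as the grain. In wheat wholemeal, changing just the α-amylase lot can double that remainder while controls and purified starch hold steady. The evidence is limited, and barley is untested, but your gap is small enough that I would not yet trust even the ranking.

First, compare the lot numbers on the α-amylase bottles themselves. Matching activity labels are not enough.

Next, bring the flour from all six plots to one laboratory, along with two different lots. Assay every flour with both over several runs, keeping other reagents identical. Include stored normal and high-amylose reference wholemeals beside the kit controls.

Then calculate the dry-weight ratio of their variety to yours separately for each lot. This matters most, because flours can shift unequally, and even a side-by-side ratio may hold for only one lot.

If both ratios are near two, your statement has support. If they disagree, publish both and claim only what they have in common.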